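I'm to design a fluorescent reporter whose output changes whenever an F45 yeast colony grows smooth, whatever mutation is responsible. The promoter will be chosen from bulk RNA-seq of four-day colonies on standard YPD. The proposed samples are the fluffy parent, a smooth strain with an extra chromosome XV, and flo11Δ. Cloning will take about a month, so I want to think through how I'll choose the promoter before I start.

The reporter is only useful if its promoter follows smoothness, and these samples can't establish that. Extra XV represses FLO11, and most of its largest responses also appear in flo11Δ. Their agreement would look persuasive, yet cis3Δ makes F45 smooth while leaving expression close to the parent's. I could pick something like TEC1 and spend a month building a reporter that misses smooth colonies.

I'll add cis3Δ, use two independent isolates per deletion, verify smoothness and sequence replicates alongside the parent. After excluding XV from normalization and halving its values in the aneuploid, I'll compare fold-change sizes among that strain's top responders.

A promoter qualifies only if its transcript moves comparably, in the same direction, in all the smooth strains. Even then it's a candidate that needs testing as a reporter. Responses shared just with flo11Δ show that FLO11 deletion reproduces them, by a route that remains uncertain.

I expect a short list. I'll rank it by the cis3Δ response, and if nothing is large enough, I'll recommend scoring colonies from photographs.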